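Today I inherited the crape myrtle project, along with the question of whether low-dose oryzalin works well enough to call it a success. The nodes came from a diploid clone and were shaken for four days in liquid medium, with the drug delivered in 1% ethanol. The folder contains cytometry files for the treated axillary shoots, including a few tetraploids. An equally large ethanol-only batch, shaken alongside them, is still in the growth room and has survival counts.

Normally I would divide tetraploids by treated nodes, but that assumes nothing doubles without oryzalin. Shaking with solvent can yield tetraploids and mixoploids too, even from axillary buds. The rate is poorly known, so I need this clone's own figure. I will screen one shoot per surviving ethanol-only node exactly as the treated shoots were screened, ideally 60 or more. Then I will subtract control from treated yield per starting node, with a confidence interval and Fisher's exact test. Without a clear excess, I can only say that oryzalin's contribution remains unresolved.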